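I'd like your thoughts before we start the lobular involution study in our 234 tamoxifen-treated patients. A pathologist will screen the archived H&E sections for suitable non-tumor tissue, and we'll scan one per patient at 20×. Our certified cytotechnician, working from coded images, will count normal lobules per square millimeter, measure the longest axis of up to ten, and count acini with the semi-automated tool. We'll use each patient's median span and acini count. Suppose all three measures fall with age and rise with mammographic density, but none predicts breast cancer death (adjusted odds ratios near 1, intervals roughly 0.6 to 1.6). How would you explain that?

My first thought is whether inconsistent scoring could have blurred a real association, since picking out lobules takes judgment. But noise severe enough to erase a strong link with death should also wash out the links with age and density, and all three measures show those in the expected directions. Medians damp stray readings, and coding keeps outcome from influencing the scores. So you would be measuring real involution. Biologically, something related to developing cancer needn't govern survival afterwards, which depends more on the tumor and its response to treatment. I'd conclude that involution isn't a strong predictor of breast cancer death in these patients, though your intervals allow a modest effect.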